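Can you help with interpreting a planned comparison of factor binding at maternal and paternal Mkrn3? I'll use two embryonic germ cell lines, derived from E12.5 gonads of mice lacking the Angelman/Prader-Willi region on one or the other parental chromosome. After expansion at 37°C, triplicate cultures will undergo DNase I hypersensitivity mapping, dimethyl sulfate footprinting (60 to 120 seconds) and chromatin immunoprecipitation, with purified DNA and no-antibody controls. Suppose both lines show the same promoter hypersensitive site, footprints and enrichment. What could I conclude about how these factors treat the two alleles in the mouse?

Let's follow the Mkrn3 allele that each line retains. In the early embryo it carries its parental identity, with the paternal copy active and the maternal copy silenced. But its cell becomes a primordial germ cell and enters the gonad, where imprints are erased at roughly E10.5 to E12.5, ready for resetting according to the embryo's sex. We collect it at the end of that window. The deletion still tells us which parent supplied the allele, but the cell has largely lost the marks that distinguish it.

Could expansion in culture also alter methylation? It could, but the main loss precedes culture, so early passages would not rescue us, and growth will not restore parent-specific marks. The brief dimethyl sulfate exposure is a much smaller concern, since a minute or two gives a reasonable snapshot and the other assays agree.

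By the time we measure, then, we probably have two reset alleles in similar open chromatin. We would expect matching hypersensitivity, footprints and enrichment even if these factors bind only the paternal allele in somatic tissues. Purified DNA and no-antibody controls cannot reveal that problem.

We can conclude that the factors bind Mkrn3 in these germ cell lines, but not that they treat the two imprinted alleles alike in the mouse. We should check methylation at Mkrn3 and the Snrpn imprinting centre, expecting both lines to be hypomethylated and to express Mkrn3. Then we should repeat the comparison in brain or primary fibroblasts from the reciprocal deletion mice, after confirming maternal methylation and paternal-only expression.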